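Anyone delivering a signalling protein to blood stem cells in lipid-protein disks would assume that the disks are just packaging. My reading says otherwise. Unloaded disks can expand the cultures, nobody knows how, and a buffer control hands that growth to the protein.

Likewise, people who measure a tagged protein in delivery particles by luminescence can get light from particles with no tag, possibly because particle proteins weakly activate the detection enzyme. Scarce cargo is then badly overestimated. In each case the supposedly silent support produces the very thing being measured.

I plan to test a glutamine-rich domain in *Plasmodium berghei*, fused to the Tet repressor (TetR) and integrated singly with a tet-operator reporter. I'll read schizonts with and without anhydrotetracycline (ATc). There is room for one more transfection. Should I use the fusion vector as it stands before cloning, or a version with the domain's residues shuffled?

My domain also arrives on a support, and ATc withdraws the two together, so anything the support does will inflate my estimate. TetR corresponds to the disk or particle, and I need its equivalent of the unloaded preparation. A shuffle is just another cargo. It can activate as well as its parent or better, so it only tests whether residue order matters.

I'll take the insert-free vector, after confirming that it makes intact TetR. In *P. berghei* that protein can drive the reporter alone, so repressible signal proves nothing about my domain. I'll integrate one copy at the same locus, with the same promoters and reporter, and check for comparable expression. Only a significant excess over this TetR-only line, without ATc and across independent experiments, will count as domain activity.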